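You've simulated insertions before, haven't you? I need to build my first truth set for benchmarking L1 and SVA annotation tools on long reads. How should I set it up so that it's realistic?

I haven't run simulations myself, but I'd build yours by inserting elements with known structures into a real genome, simulating reads, and checking the conclusions on real data.

Start with about 1,000 insertions per family in a diploid copy of CHM13, mixing heterozygous and homozygous events. Draw from many real L1HS and SVA_E/F copies, with some older subfamilies, because consensus sequences make annotation too easy. Place most at degenerate L1 endonuclease motifs on either strand, including within existing repeats.

For germline L1, make roughly 30% full length and the rest 5′ truncated, with inversions in about 20% overall. For SVA, vary the hexamer and VNTR lengths, and include truncations and the MAST2-containing SVA_F1 group. Give both families poly(A) tails of about 10 to 100 bp and target-site duplications of 7 to 20 bp, leaving a few blunt or with small deletions. Add 3′ transductions to around 15% of L1s and perhaps a quarter of SVAs, from 10 bp to a couple of kilobases, using the source's actual flank, plus 5′ transductions to some SVAs. Make some SVA 3′ transductions just the source's own target-site duplication, and have others share a segment with reference SVAs. Score these separately, since tools requiring a minimum length or a unique match will miss them. Include negatives, such as duplications containing old elements, VNTR expansions in reference SVAs and tails with isolated substitutions.

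Record every component's coordinates, source and random seed as you go. Left-align the breakpoints, since duplications make their position ambiguous.

Simulate reads with PBSIM3 (followed by ccs for HiFi) or Badread, matching your own lengths and error rates. Generate 30× coverage, downsample to 10× and 5×, and align to the unmodified reference with minimap2. Run the annotators on both the perfect insertion sequences and those recovered by your caller, which separates annotation errors from calling errors. Match calls within about 50 bp, then score each feature separately. Pilot 50 events in IGV first to catch strand mistakes.

Simulated tails and VNTRs tend to be too clean, so also test on hand-curated insertions from the HG002 assembly with its real reads. If somatic insertions are your target, use far fewer full-length L1s and dilute with unmodified reads.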